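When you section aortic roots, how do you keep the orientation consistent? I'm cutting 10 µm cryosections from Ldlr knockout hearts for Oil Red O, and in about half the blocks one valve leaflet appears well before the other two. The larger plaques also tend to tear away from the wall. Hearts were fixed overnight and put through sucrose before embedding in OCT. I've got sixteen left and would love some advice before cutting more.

One leaflet appearing early means the root is tilted relative to the blade. The aorta leaves the heart at an angle, so align to the root itself rather than the heart's long axis.

For unembedded hearts, cut away the lower two thirds parallel to a line joining the atrial tips. Stand the cut face flat in the mold, check under a dissecting scope that the aortic stump is vertical, and hold it there as the OCT sets. For existing blocks, you can correct the angle on the cryostat:

- Trim from the ventricular side at 20 to 30 µm, then drop to 10 µm and check unstained sections as the outflow tract becomes round.
- When the first leaflet appears, tilt the holder two or three degrees to bring the lagging side toward the blade. Retract before cutting again.
- Define zero as the first section showing all three leaflet attachments, and collect serially across eight to ten slides so each samples the same depths.

Tearing is common because lipid-rich, necrotic plaque cuts differently from the wall. I'd try these in order:

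- Use a fresh blade and a slow, even stroke, with the block equilibrated for 30 minutes at about -20°C. Go a few degrees colder if the plaque smears, or warmer if it shatters.
- Rotate the block so the blade doesn't pull the largest plaque into the lumen.
- Look for air in the lumen, which leaves plaques unsupported. Soak unembedded hearts in 1:1 OCT and 30% sucrose for a few hours, then gently work OCT into the root.

Inspect a section before staining. If plaques only lift afterward, use charged slides, dry them for an hour, postfix for ten minutes in formalin, and rinse gently. If they still tear during cutting, try tape transfer. Work out the settings on a spare heart first, and keep the thickness the same as for those already cut.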